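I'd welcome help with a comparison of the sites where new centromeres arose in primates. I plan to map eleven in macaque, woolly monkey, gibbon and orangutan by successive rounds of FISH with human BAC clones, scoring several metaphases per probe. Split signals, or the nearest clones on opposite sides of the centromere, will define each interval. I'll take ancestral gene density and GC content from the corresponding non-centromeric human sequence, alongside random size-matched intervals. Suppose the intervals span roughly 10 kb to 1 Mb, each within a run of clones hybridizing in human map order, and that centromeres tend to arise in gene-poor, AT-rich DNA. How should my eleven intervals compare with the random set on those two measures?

Your comparison depends on the human sequence being a fair stand-in for each ancestral site. A rearrangement in the human lineage could put unrelated DNA between your flanking clones, but their conserved order argues against any large one. Small inversions would barely alter composition, and insertions or deletions would have to change much of several intervals in the same direction to mislead you. That is unlikely among these primates.

I also considered whether the FISH steps could favor certain sequences. Colcemid condenses chromosomes, while hypotonic swelling, fixation, spreading on glass and formamide denaturation can blur them, but none changes which side of the centromere a clone occupies. Cot-1 blocking weakens repeat-rich probes, stringent washes may weaken AT-rich or diverged ones, and labels and DAPI affect brightness. Losing a clone would widen an interval and dilute the contrast somewhat. Since both measures come from sequence, and your intervals are no larger than typical gene deserts and broad GC domains, this should not erase it.

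Your eleven intervals should therefore show lower average gene density and lower GC content than the size-matched random set. Expect overlap, with a GC deficit of perhaps a few percentage points. The shortest intervals will say least about gene density, because random 10 kb windows often lack genes too.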